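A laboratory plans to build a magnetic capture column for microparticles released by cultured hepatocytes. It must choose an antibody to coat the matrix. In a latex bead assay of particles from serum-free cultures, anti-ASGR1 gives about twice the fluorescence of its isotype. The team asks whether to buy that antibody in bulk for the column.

Question 1. Does this shift justify the purchase?

No. Antibodies can exceed isotype and particle-free controls on particles lacking their antigen.

Question 2. What should decide it?

Stain equal amounts of hepatocyte particles and identically processed particles from confirmed ASGR1-negative cells with the same conjugate and concentration. Pursue ASGR1 only if hepatocyte minus negative fluorescence consistently exceeds variation among negative preparations.

Question 3. What else does latex require?

Test the antibody on blocked, empty beads. If background persists, try staining and washing before coupling, retaining the negative particles either way.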